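A fruit fly lifespan assay is meant to reveal whether a gene affects ageing. But mutant and control live as separate stocks, and an unnoticed infection, probably Nora virus, can shorten the control's life. An ordinary mutant then looks long-lived, however many cohorts are counted.

A kinase assay is meant to measure how much phosphate an enzyme attaches to a protein. Protein made in bacteria can arrive with phosphate already on it, probably added by the host. A gel that detects both old and new phosphate then flatters the enzyme.

In each case, something the material brought with it gets credited to the experiment.

**Exercise**

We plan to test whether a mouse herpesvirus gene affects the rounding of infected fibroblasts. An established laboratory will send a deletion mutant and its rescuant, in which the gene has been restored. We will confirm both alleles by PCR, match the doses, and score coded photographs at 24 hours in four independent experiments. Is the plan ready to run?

**Solution**

Two stocks with separate histories are being treated as identical after inspection at one spot. Whatever else they have acquired will enter the comparison, and will return in every repeat.

The rescuant corresponds to the control flies, and the rounding score, like the gel, records an effect without recording its source. Herpesvirus pairs can have the right target alleles yet differ by a dozen or more protein-altering mutations elsewhere. These could create, enlarge or hide a difference in rounding. Unlike a fly infection or stray phosphate, they cannot be removed with bleach or an enzyme.

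The plan therefore needs a test of the shared background. Sequence the whole genomes of the two stocks you will assay, and minimise further passage. Align both to one reference, looking for substitutions, indels, large deletions and foreign sequence. The rescuant should share essentially all the mutant's near-fixed variants outside the repair. If only the deletion separates them, proceed. Otherwise, obtain a pair rebuilt from one clone, and sequence that too.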